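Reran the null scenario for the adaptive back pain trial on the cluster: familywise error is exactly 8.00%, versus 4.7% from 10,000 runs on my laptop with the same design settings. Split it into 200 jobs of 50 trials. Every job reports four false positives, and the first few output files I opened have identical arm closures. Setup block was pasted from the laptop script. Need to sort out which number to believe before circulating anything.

Believe the laptop's 4.7% for now. The pasted setup block almost certainly sets the same seed in every job, so you ran the same 50 trials 200 times. Four out of 50 is exactly 8%, and is unremarkable if the true rate is 4.7%. Confirm by finding the seed line and comparing the simulated data from two jobs.

Give each job its own random stream from one recorded master seed. In R, use L'Ecuyer-CMRG and advance with parallel::nextRNGStream according to the job index. In NumPy, use SeedSequence.spawn and pick the child by job index. Check that no sourced file or simulation function resets the seed later, and that the index actually reaches the script.

Try three jobs first to see that their data differ, then rerun all 200 into a clean folder. Most should report zero to five false positives, with an overall rate within about 0.6 points of the laptop's. If a bigger gap remains, run one identical seed and generator on both machines and compare settings and package versions. Rerun any other cluster scenarios that used that block, including power.

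If you need to circulate something first, quote 4.7% with its 95% Monte Carlo interval of 4.3% to 5.1%.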